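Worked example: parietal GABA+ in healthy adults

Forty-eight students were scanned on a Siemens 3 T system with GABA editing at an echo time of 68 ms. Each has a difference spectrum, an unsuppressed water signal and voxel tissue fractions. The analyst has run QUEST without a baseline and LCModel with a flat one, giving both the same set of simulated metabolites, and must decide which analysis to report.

The natural first move is to keep whichever fit leaves less residual. Here that can reward a mistake. About half the signal at 3.0 ppm comes from macromolecules absent from this basis, and an unexplained feature sits at 3.2 ppm, especially on Siemens scanners. A GABA component free to broaden can engulf both, tidying the residual while probably inflating GABA+ and following differences between people less faithfully.

Instead, draw the averaged data, components, baseline and residual together. Reject a fit whose GABA extends across 3.2 ppm, or whose baseline climbs into the peak. A constrained fit with conspicuous leftovers is preferable.

Better still, add a two-proton Gaussian at 3.0 ppm, 14 Hz wide at half maximum, keep the baseline stiff, and report its sum with GABA. Inspect the widths again afterwards.

Finally, compare how each method's water-referenced values, before tissue correction, rank-correlate with grey matter fraction, with which GABA should rise. With 48 students, each correlation is uncertain by nearly ±0.3 and is only a proxy for accuracy, so let the component shapes decide.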